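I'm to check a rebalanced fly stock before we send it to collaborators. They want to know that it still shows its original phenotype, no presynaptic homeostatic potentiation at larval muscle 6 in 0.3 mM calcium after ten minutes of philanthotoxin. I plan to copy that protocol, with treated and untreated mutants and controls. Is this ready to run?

I'd be judging two genotypes at one setting, which can make a shifted response look like an absent one. Gene-finding programs get misjudged in a similar way when one shared training format suits them unequally. Here, a mutant that fails in low calcium might compensate at 1.5 mM, so calling the gene required would be premature.

But that only matters if I'm making a claim about requirement. My job is to see whether the stock behaves as before in the original assay, and recovery at higher calcium couldn't change that answer. I'll run it as written, confirm that miniatures shrink and controls compensate, and report whether the phenotype persists.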